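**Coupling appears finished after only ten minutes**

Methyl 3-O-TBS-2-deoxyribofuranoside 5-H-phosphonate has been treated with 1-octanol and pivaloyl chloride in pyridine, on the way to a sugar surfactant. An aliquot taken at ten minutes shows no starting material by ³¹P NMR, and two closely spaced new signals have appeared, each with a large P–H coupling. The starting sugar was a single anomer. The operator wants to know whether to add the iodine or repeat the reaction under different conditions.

**Background.** An activated phosphorus group leaves readily from the anomeric carbon of a reactive sugar. Pyridine can then take its place, forming an N-glycosyl pyridinium salt. Such substrates are better coupled over about a day in 2,6-lutidine and oxidised in that solvent too.

**Diagnosis.** This sugar bears its phosphorus at position 5, and its anomeric centre is a methyl glycoside. That displacement therefore does not apply, and pyridine is suitable. Coupling within minutes is normal. The two signals are the expected diastereomers of the H-phosphonate diester, whose phosphorus is a stereocentre.

**Action.** Continue with the present batch.

1. Add 1.5 equivalents of iodine in 98:2 pyridine/water and stir for 15 to 30 minutes.
2. Quench with thiosulfate in triethylammonium bicarbonate buffer, then extract into chloroform.
3. Run a silica column with methanol in chloroform containing 1% triethylamine, and wash the product with the buffer.

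**Confirmation.** The pair of signals should give way to one phosphodiester signal near zero, without the large P–H splitting.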